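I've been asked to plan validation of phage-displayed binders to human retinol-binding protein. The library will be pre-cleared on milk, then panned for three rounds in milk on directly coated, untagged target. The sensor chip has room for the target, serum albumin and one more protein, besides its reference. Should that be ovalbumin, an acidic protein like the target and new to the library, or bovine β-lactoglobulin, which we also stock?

The usual fear would be binders to a purification tag, but this target has none.

What catches my attention is that the selection background contains something built like the target. It is tempting to count everything in that background as already excluded. But clearing a library on a mixture can miss clones that recognise one ingredient, possibly because the ingredient is masked there or adopts another shape once purified. If those clones also bind the target, each round rewards them.

Retinol-binding protein is a lipocalin, and so is β-lactoglobulin, the main whey protein of cow's milk. Their sequences differ greatly, so I could miss the connection without comparing folds. Ovalbumin would test for charge-driven sticking, but a clone recognising a shared lipocalin surface could pass both that and serum albumin, and I would overstate its selectivity. I don't know that this pair cross-reacts. My grounds are the limited evidence that lysozyme binders can come through milk depletion still binding milk's α-lactalbumin as strongly as their target.

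Pre-clearing and panning in milk don't excuse me from testing the homologue in milk, so β-lactoglobulin gets the slot. I'll ask for milk-only wells beside target wells in each round's phage ELISA, taking high background as a further warning. On the chip, I'll run each clone over both lipocalins in doubling concentrations from 0.08 to 10 µM, lower if saturated, and repeat with the parent scaffold. A selective clone should bind β-lactoglobulin much more weakly, if at all. I'll fit both curves with one model and report Kd(β-lactoglobulin)/Kd(target), marking any Kd above 10 µM as approximate.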